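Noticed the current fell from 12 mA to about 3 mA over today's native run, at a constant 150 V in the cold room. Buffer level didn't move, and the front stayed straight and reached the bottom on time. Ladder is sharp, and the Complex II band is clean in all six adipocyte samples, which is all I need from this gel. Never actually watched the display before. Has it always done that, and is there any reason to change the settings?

Yes, it has almost certainly always done that, and there is no reason to change the settings. A fall from 12 mA to about 3 mA is normal for a native gel at constant voltage. As the run proceeds, the highly mobile ions originally in the gel migrate out and are replaced by slower ones from the running buffer. Resistance rises, so the current drops. Heat output falls with it, here from 1.8 W to about 0.45 W, which suits native complexes nicely.

A straight front, the usual run time, a sharp ladder and clean Complex II bands in all six samples show that the run worked, so go ahead and use the result.

On future runs, the display only deserves attention in a few situations:

- If the current is near zero and the front stops moving, check the lid contacts and whether the inner chamber has drained.
- If it starts far higher than usual or keeps climbing, check the buffer dilution and whether the tank is warming up.

Jot down today's starting and finishing currents as your reference for this setup. Expect roughly double if you run two gels on the same supply, and somewhat higher readings if the buffer has not been chilled.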